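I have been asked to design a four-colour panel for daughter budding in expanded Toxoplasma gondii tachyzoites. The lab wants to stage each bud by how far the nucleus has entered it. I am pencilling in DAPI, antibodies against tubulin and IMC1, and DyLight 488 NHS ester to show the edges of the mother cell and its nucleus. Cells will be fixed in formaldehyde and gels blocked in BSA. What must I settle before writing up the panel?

My green image will come from the dye and its diluent together. Expanded Plasmodium falciparum schizonts show dense organelles when this dye is in PBS, even after blocking, but red cell, parasite and nuclear outlines when it is in 3% BSA/PBS. My staging needs edges, although Toxoplasma might behave differently.

I will halve one blocked gel, stain each half with 10 µg/mL dye in one of those diluents, and keep the microscope settings equal. If cell and nuclear rims are clearer with BSA, I will write it into the panel for every sample.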